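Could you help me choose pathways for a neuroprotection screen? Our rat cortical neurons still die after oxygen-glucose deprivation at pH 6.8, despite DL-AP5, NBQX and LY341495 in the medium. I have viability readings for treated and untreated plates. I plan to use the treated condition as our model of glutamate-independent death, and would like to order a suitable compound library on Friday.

Hold the order, because this death may still depend on glutamate. Both glutamate and your racemate's L-AP5 potentiate the acid-sensing channel ASIC1a under mild acidosis. Replace DL-AP5 with 50 µM D-AP5, matching final pH within 0.02 units. Even that cocktail can raise extracellular glutamate severalfold and worsen injury, so compare it with vehicle, each with and without 100 ng/mL psalmotoxin-1, and assay medium glutamate. The evidence is limited, so let these controls guide you. If the cocktail protects only during ASIC1a inhibition, a receptor contribution was probably masked, and your screening model needs revising.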